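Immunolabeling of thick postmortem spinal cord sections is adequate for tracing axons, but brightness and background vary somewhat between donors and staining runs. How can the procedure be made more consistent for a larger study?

Since the labeling already supports tracing, keep the protocol and tighten how you run it. Run variation is largely controllable, whereas some donor variation from fixation and postmortem interval will remain.

1. Include sections from one reference block in every run. If the reference changes, the run is responsible. If it holds steady, look to the donor.
2. Buy enough of one lot of each antibody for the study, aliquot it, and make one master mix per run.
3. Standardize section thickness, volume per section, agitation, washes, and incubation times and temperatures. If you use retrieval, use a water bath and measure the buffer temperature.
4. Balance study groups across runs, so batch effects cannot mimic biology. Match spinal levels, and record fixation time and postmortem interval as covariates.
5. Run a control without primary for each donor. For fluorescence, add an unstained section to distinguish autofluorescence from secondary binding. If lipofuscin interferes, apply the same quencher to every case.
6. Keep the mounting medium, imaging settings and delay before imaging constant.

Pilot this on a few of your best and worst donors, and set a pass criterion, such as continuous axons at the section's center. Keep spare sections in cryoprotectant at −20°C for repeats. Measure axon length or counts against local background, since these tolerate staining differences better than raw intensity does.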